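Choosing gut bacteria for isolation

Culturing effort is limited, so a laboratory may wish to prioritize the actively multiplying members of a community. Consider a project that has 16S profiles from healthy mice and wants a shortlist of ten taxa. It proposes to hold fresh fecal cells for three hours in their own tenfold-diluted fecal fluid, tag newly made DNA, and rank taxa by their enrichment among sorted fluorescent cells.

A ranking requires real labeling, and diluted fecal fluid yields almost none, probably because it cannot sustain replication. The shortlist would be built from background events. Combine the fluid with an equal volume of reduced BHI containing hemin, then incubate anaerobically with 20 µM EdU at 37°C for three hours. Labeling should approach that in pure broth. Because this is established only narrowly, verify it with pure-broth and clicked no-EdU controls. Rank taxa against the whole incubated community. The shortlist then identifies bacteria able to replicate in this medium, whose activity inside the mouse remains unknown.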